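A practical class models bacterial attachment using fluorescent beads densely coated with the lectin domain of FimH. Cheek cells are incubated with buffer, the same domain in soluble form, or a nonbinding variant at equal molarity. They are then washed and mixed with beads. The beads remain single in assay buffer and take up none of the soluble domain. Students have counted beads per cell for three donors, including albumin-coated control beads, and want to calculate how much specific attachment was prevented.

The usual calculation treats the drop in counts as the amount blocked, which fails if the blocker also creates attachment sites. A self-associating domain may do so by linking the host surface to its twin on an incoming particle. In that case, one needs another protein with the same ligand and a score for aggregation.

These beads neither stick together nor bind the soluble domain. There is no such link to account for, so the usual calculation holds.

To derive it, let U be the mean count after buffer, T the mean after soluble domain, and A the mean for albumin beads. Specific attachment starts at U − A. Because pretreatment only removes available sites, the surviving specific attachment is T − A. The percentage prevented is therefore:

100 × [1 − (T − A) / (U − A)].

Students should evaluate this donor by donor, then repeat it for the nonbinding variant, which should show little inhibition. If the active domain inhibits weakly, they should check its activity, its concentration and whether washing removed it.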